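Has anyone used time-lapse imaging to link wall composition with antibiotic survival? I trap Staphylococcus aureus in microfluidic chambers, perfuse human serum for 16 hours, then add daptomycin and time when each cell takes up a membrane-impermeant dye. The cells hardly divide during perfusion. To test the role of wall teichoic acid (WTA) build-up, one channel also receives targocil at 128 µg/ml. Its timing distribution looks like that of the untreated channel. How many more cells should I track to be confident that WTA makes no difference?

Tracking more cells will sharpen the comparison between channels, but it will not show that their WTA differs. In serum-exposed, non-dividing S. aureus, targocil can fail to keep D-alanylated WTA at the broth level, even at your concentration. Continuous perfusion is no guarantee, because the cause is unknown. Serum binding and slow wall turnover are only untested possibilities.

Spend the effort on getting a demonstrated block. Targocil acts on export, so compare it with drugs acting on the initial enzyme, TarO, which can prevent the build-up. Give one channel tarocin A1 at 64 µg/ml and another tunicamycin at 128 µg/ml for the whole perfusion. Trust an effect only if they agree, as tunicamycin can inhibit peptidoglycan synthesis too. Keep a serum-only channel, add freshly loaded broth-grown cells, and draw all serum from one batch.

Your chambers probably hold too few bacteria for chemistry, so run matching tubes with the same serum, drugs, temperature and timing. Plate from them to verify that the doses are sublethal, since an absence of division on screen cannot report drug action. Extract WTA from equal cell numbers, quantify it by native polyacrylamide electrophoresis and alcian blue staining, and assay the same extracts enzymatically for D-alanine.

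Now compute (inhibitor − broth)/(serum − broth) for polymer and for D-alanine. Zero means no build-up, and one means the full build-up. Unless both are close to zero, alter the dose or switch compounds before analysing that channel. These starting doses have little validation across strains or formats, so also check cells pooled from the device if you can recover enough.

For the imaging itself, deliver daptomycin in serum to every channel, including the broth control, to match protein binding. Assess peptidoglycan with a fluorescent D-amino acid in parallel chambers before assigning any shift to WTA. If both confirmed blocks leave the timing unchanged, you can conclude that the added WTA is unnecessary for the delay, while the WTA the cells started with remains untested.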